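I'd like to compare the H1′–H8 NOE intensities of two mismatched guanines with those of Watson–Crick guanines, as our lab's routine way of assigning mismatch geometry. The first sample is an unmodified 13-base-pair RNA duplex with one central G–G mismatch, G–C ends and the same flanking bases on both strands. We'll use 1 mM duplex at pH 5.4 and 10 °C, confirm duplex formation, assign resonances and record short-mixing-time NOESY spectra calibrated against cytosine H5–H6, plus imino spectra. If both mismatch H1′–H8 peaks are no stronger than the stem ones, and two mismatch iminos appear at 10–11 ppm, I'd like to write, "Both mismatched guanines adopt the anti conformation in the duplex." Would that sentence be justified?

I am using the H1′–H8 peak as a ruler. The distance is about 2.5 Å in syn and 3.7 Å in anti, so the inverse sixth power gives roughly a tenfold difference. Short mixing times limit spin diffusion, H5–H6 sets the scale, and confirming the duplex deals with hairpins. A static syn guanine should be obvious.

But the peak also depends on how much magnetization survives to be detected. Could a syn guanine be present and give a weak peak?

G–G readily pairs with one base syn and the other anti. With the same flanking bases on both strands, neither guanine has much reason to be the syn one, so I should expect syn–anti and anti–syn to be similarly populated and possibly interconverting. If exchange is fast, each guanine is syn half the time and its NOE is still about five times the stem value, which I would catch. If it is very slow, I should see strong syn peaks, provided I assign both states.

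Between those limits I have a problem. Flipping changes the H8 and H1′ shifts, and exchange on a comparable timescale, plausibly milliseconds at 10 °C, would broaden both guanines. Their cross-peaks could fall to stem level or vanish, even though every molecule contains a syn base. The cytosine reference does not share that broadening, so it cannot correct it, and integration cannot recover signal lost in the noise.

Do the iminos rescue the argument? Shifts of 10–11 ppm fit guanine NH groups bonded to carbonyls or simply sheltered from water, which does not specify the glycosidic angle. They also have their own shift differences between states, so they could stay visible while H8 broadens. A flipping syn–anti pair could therefore satisfy both criteria.

I have not shown that this exchange occurs, but the sequence makes it too plausible to ignore. Changing temperature should shift its rate and expose it, whereas a true anti–anti pair should keep sharp resonances and weak NOEs.

I would not write the sentence on those criteria alone. I would repeat the short-mixing NOESY at lower and higher temperatures, staying below melting, and claim anti–anti only if both guanines show full-intensity H8 and H1′ signals, stem-like linewidths and stem-like NOEs throughout.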